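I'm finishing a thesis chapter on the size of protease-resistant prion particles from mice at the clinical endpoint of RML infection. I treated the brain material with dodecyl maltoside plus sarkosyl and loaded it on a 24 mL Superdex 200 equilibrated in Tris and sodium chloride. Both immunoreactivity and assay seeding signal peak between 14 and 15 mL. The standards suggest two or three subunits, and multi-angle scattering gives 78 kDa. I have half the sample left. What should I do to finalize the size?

Use that remaining sample for velocity gradients, because you need a measurement independent of the column. Run the load and peak on sucrose or iodixanol beside monomer and size standards, and include detergent in one gradient. Adjust sample density to that of the top layer, which prevents particles from concentrating and reaggregating at the boundary. Dimers and trimers will stay near the top.

I expect yours to sediment much farther. Protease-resistant particles from endpoint brain mostly weigh hundreds of kilodaltons to several megadaltons, depending on the lab, although small oligomers can prevail early in infection or after in vitro amplification. Large particles apparently stick to Superdex in detergent-free buffer, then leave near BSA with the trailing micelles. That mechanism is inferred and other labs' results are mixed, so check it as follows.

1. Assay fractions starting before the void and ending well after the micelles. Identify them by volume, without treating them as a size series.
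2. Inject a protein-free sample with identical detergent concentrations. If the scattering peak returns, your 78 kDa cannot be credited to protein. Micelles can overwhelm that signal, and you can estimate their concentration as (total detergent − critical micelle concentration) / aggregation number.
3. Equilibrate the column with both detergents and rerun. Elution around 9–13 mL suggests the original peak was delayed by adsorption, so don't assume the particles reassembled.
4. Measure seeding before and after 300 kDa ultrafiltration. A drop of thousands-fold is possible, but it is only supporting evidence because filters adsorb protein.
5. Estimate mass by spinning sample and standards at several forces for a fixed time, without a gradient. Locate the force giving a top-to-bottom supernatant concentration ratio of 0.5. Fit the standards' log mass against log force and extrapolate. Elongation and bound lipid probably bias the answer downward.

Where results conflict, give the bound your gradients support, for example "mostly multimers above 665 kDa, coeluting with micelles". State the source, strain, stage and standards, and note that a minority of small oligomers is not excluded.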